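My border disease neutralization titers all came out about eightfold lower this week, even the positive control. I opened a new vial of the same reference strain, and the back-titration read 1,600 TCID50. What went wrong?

You used too much virus. A dose of 1,600 TCID50 is 16 times the usual 100 (acceptable range about 30 to 300), enough to explain an eightfold drop in every serum. The run is invalid, so repeat it rather than applying a correction factor.

There are two likely reasons:

1. Most probably, the new vial comes from a higher-titer batch or passage and you used the old dilution. The old vial may also have lost titer through repeated thawing. Compare the labels and stock records, then recalculate from a fresh titration.
2. The working dilution was wrong, perhaps through a missed tenfold step. Suspect this if both vials are from the same batch and were handled alike. Check the worksheet and remake the dilution.

To settle it, titrate an aliquot of the new stock in tenfold steps, with six to eight wells per dilution and your usual cells and staining. A high titer points to the stock, while the expected titer points to a dilution slip.

If you can't wait and have serum to spare, and the worksheet is correct, rerun alongside that titration with the virus diluted a further 1:16. Accept the results only if the back-titration is in range and the positive control is within twofold of its usual titer. Include this week's negatives, since weak positives could have been missed, and keep the stock in single-use aliquots at -80 °C.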